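How far can you trust the word "specific"? Fly geneticists use a genetic switch, moody-GAL4, to target support cells on the brain's surface. In young larvae it also operates in many deeper cells, whose contributions can be wrongly assigned to the surface.

Hearing researchers use the synapsin promoter to confine a delivered gene to neurons. In the newborn gerbil's inner ear it can also label most inner hair cells, possibly because the local dose is high. Both tools carry their reputations into places that contain other responders.

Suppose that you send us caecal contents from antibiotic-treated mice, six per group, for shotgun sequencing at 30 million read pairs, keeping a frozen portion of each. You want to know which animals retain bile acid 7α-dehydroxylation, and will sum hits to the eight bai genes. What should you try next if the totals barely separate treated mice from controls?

Your total also trusts markers in an untested setting, where anything else bearing them gets counted. The bai hits correspond to the switch or promoter, true producers to the intended cells, and bacteria with related enzymes to the unexpected responders. Mice that have lost the pathway could appear to retain it. Unlike microscopists, you can't recognise the intruders by position, so you need chemistry.

In human short bowel stool, baiA, baiB, baiCD, baiF and baiH can all be found with scarcely any secondary bile acids. In mice this is only a suspicion. We suggest splitting the total by gene and calling provisionally on baiE, with baiG and baiI as optional support. Use diverse references, since narrow ones miss producers and relaxed thresholds can admit baiE-like genes outside complete operons. Then assay the frozen portions: secondary bile acids should follow the baiE calls.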